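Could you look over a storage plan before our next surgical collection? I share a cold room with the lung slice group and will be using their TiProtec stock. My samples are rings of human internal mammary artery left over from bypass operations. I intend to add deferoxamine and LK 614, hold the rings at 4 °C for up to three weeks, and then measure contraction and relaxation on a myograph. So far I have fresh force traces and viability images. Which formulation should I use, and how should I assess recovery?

Most people would start with TiProtec containing both iron chelators, and that is the right choice for your samples.

Your neighbors may have reason to leave them out. In human lung slices held cold for three to four weeks and rewarmed in the storage solution, chelators can sharply lower metabolic activity while live/dead staining looks no worse. You are storing arteries, however. Chelators are established protection against iron-dependent cold injury in blood vessels, and the lung slice exception gives no grounds for removing them.

I would proceed as follows.

1. Trim each vessel gently, sparing the endothelium, and cut rings of equal length. Randomly assign each donor's rings to fresh testing or storage.
2. Mount the fresh rings in warm, oxygenated physiological buffer and set their resting tension by your usual procedure. Record contraction to high potassium. Then wash, precontract, and record relaxation to acetylcholine.
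3. Prepare the storage solution with both chelators freshly added, following the supplier's directions for vessels.
4. Submerge the remaining rings in closed tubes and hold them at 4 °C for the intended interval.
5. Rewarm and equilibrate them by your normal vessel protocol, keeping the timing identical for every donor.
6. Repeat the fresh measurements. Calculate retained contraction as 100 × stored active force / fresh active force, where active force is peak force minus resting force. Express relaxation as a percentage of precontraction and compare it with that donor's fresh value.
7. Accept or reject rings on those responses. Use the images as supporting information, because intact membranes do not prove that a vessel can contract or relax.

Three weeks is a long hold even in a protective solution, so take a few spare rings to that point first. If their responses are too weak for your experiment, shorten the storage and keep the chelators.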